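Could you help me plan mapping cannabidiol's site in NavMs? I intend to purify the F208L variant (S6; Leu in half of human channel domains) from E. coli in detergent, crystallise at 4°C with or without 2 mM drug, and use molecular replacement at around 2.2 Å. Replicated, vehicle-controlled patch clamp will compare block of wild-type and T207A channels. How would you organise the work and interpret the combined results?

I would first follow the protein. You crystallise F208L but record from wild type, so the substitution could conceivably reshape the site. It would need to shift the helix or the drug's contacts appreciably, which is unlikely for a hydrophobic replacement found naturally in human channels. Superposing your drug-free structure on published wild-type NavMs will check that cheaply.

Next, follow the cannabidiol. In crystallisation, most will enter micelles, but 2 mM is a severalfold excess over subunits at typical protein concentrations, and the micelles deliver it to the channel. Detergent or retained lipid can also occupy hydrophobic pockets, which your drug-free crystals control for. During recording, some drug will stay in tubing and some will accumulate slowly in membranes. That affects absolute potency, but should affect both constructs similarly with matched exposure times.

Your plan is sound. Grow both crystal sets from the same preparation with matched solvent, refine the protein before adding ligand, and assign cannabidiol from reproducible, ring-shaped density in omit and treated-minus-untreated maps. Then measure concentration-response curves to steady block, using voltage protocols that give comparable inactivation in both channels. Drug density beside T207 together with weaker block of T207A would support that pocket as a functional inhibitory site. A modest shift is reasonable for one contact in a largely hydrophobic pocket, while no shift would leave the structural site standing but its role in block unconfirmed.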